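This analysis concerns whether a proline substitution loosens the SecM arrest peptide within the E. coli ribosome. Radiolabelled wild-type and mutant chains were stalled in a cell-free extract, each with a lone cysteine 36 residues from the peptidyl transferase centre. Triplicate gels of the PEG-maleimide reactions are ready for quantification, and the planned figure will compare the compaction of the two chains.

Taking the weaker shift as deeper burial could wrongly make the proline mutant look tighter. Exposed cysteines reach a ceiling that differs between constructs, and an extended chain's ceiling can be about half that of a compact chain. Position 36 may report only that ceiling.

We will add single cysteines at 20, 25, 30, 40 and 45, going farther if either end of a profile has not flattened. Isolated complexes will be labelled identically, and background-corrected peptidyl-tRNA bands will give f = shifted/(shifted + unshifted).

The figure will show f divided by each construct's own outer plateau. We will conclude that proline loosens the chain only if this ratio crosses one half in an interval closer to the peptidyl transferase centre than it does for wild type.

Because boundary values have been calibrated on little material, known compact and extended chains will run in parallel. RNase release must make protected sites reactive. Arrest will have its own assay, and we will make no claim about helicity.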